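Can a result be perfectly repeatable and still belong to the label?

A kinase, an enzyme that adds phosphate to proteins, can acquire an extra target when purified with the tag GST, while treating its established target normally. Removing the tag removes the extra activity, for reasons that remain unresolved.

Conversely, a short peptide left by a premature stop codon can apparently keep its function, yet lose it on receiving a small detection tag, possibly through altered folding or binding. The mutation is then mistaken for a complete knockout.

Each error returns in every replicate, because every replicate uses the modified molecule.

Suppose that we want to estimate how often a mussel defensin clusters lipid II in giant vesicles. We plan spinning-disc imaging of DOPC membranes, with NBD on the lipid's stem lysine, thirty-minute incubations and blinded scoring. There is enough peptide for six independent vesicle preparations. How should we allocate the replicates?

Here too, one derivative represents the natural molecule, and its appendage could change which contacts form.

| Carrier | Addition | Possible error |
|---|---|---|
| Kinase | GST | False activity |
| Short peptide | Detection tag | Missed activity |
| Lipid II | NBD on the stem | Missed clusters |

The analogies cannot give the direction. That comes from one stem-binding fungal defensin, whose clustering goes unseen with the lysine probe, probably through dye interference. For the mussel peptide, suspect six consistent underestimates.

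Unless the stem is known to be uninvolved in membranes, label the distal end of the undecaprenyl tail, however dispensable the lysine looks. Spend four preparations on that probe at about 0.4 mol%, each with untreated controls. Reserve the remaining peptide for dye-free confirmation by atomic force microscopy, comparing bilayers with and without 1 mol% native lipid II.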